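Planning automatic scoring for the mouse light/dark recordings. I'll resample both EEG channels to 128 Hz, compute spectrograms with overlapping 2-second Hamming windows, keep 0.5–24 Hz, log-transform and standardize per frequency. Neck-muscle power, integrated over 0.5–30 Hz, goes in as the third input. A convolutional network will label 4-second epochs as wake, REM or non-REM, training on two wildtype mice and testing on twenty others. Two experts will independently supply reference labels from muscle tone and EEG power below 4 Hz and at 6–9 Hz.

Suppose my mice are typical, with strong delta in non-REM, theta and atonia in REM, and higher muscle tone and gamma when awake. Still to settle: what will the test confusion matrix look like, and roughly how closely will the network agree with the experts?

Consider what your mouse does from minute to minute. While it explores or grooms, its neck is active. As it falls asleep, tone drops and delta builds, and on entering REM it shows theta with atonia. These states usually outlast a 4-second epoch, so most epochs contain just one.

Your 24 Hz cutoff does discard waking gamma. That would matter if many waking epochs looked like REM in everything you keep, but a mouse producing waking theta is usually moving, and your muscle input captures that. Your experts also rely on bands you retain, so I would expect little loss.

Two training mice could underrepresent differences in electrodes, but each supplies thousands of epochs, and standardizing each recording removes much of the variation in gain. With typical signals, they should suffice.

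Expect a strongly diagonal confusion matrix and, as a rough estimate, 90–95% agreement with either expert, close to their agreement with each other and a few points higher on epochs where they concur. Wake and non-REM recall should be around 95%, and REM roughly 85–90%. Errors will cluster in drowsy wake, brief arousals and non-REM to REM transitions, with little confusion between wake and REM.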